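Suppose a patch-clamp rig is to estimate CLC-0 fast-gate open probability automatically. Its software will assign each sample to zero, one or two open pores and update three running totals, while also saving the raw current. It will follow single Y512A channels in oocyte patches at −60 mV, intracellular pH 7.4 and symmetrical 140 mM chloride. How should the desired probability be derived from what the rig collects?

Running totals discard the duration of each closure, and with Y512A that information matters. Despite suppressed inactivation, this mutant often shuts both pores for longer than ordinary fast gating would.

Start with two independent pores, each open with probability p. The three levels have occupancies (1−p)², 2p(1−p) and p². The times spent with zero, one and two pores open therefore give p = (T₁/2 + T₂)/(T₀ + T₁ + T₂).

Now let extra closures fill a fraction f of the record. They add only to T₀, so the rig returns (1−f)p. Skipping obvious gaps corrects only part of this, because some extra closures fall below 200 ms and overlap the fast ones. Slow gating is their likely source, with a possible contribution from another closed state in each pore.

Duration offers an approximate separation. Fast zero-current dwells are exponential with mean τ, so the fraction outlasting t is exp(−t/τ). For τ = 10 ms and t = 50 ms, that is about 0.7%. This makes 50 ms a reasonable boundary, without proving it best or removing slow closures beneath it.

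The software must therefore work on events. Display the saved current at 5 Hz to expose long closures, and idealize a separate 100 Hz copy into three levels. Verify τ, erase zero-current events above 50 ms from T₀ and hence from the denominator, and recompute p. Output the share of time erased and p for boundaries from 40 to 100 ms.

The model also predicts a single zero-current exponential and the three occupancies above. If the untouched record satisfies both, no exclusion is needed. If only the edited record does, retain the exclusion, and if neither does, fit more closed states. Agreement cannot identify the brief events, since independent pores with an extra state obey the same occupancies.

Run the rig with C212S if available, as it has essentially no closures past 100 ms here, and make 50 ms the default for both mutants.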